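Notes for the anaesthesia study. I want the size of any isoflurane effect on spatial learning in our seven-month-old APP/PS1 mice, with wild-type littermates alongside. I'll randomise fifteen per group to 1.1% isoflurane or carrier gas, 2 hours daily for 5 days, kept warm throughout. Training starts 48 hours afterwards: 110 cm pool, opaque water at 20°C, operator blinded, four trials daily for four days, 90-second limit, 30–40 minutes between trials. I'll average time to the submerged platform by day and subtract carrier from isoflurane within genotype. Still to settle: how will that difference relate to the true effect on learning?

If this study gave the wrong answer despite randomisation and blinding, the likeliest place to look would be the step from latency to learning, since latency also depends on swimming speed. A speed difference caused by the transgene is shared by both arms and largely drops out of your within-genotype subtraction. Isoflurane itself would have to slow the mice, by roughly 20% to turn 40 seconds into 50. It is exhaled rapidly and barely metabolised, so motor impairment of that size 48 hours after light, warmed anaesthesia is unlikely. Path length and speed from the same tracks would confirm this.

Cold is another route that warming during exposure wouldn't cover. Mice lose heat quickly in 20°C water, and closely spaced trials can chill them progressively, especially lighter transgenics. Your swims last at most 90 seconds, however, with 30 to 40 minutes between them. That is ample for mice dried and returned to a warm cage to recover, and both treatment arms face the same water.

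Finally, the 90-second limit could hide impairment if many mice in both arms never found the platform. Some will time out on the first day, when there is little learning to measure anyway. In a 110 cm pool, seven-month-old APP/PS1 mice should generally improve over sixteen trials, so substantial compression on later days is unlikely. The proportion of timed-out trials will show whether it occurred.

I would expect your isoflurane-minus-carrier difference to track the true effect on spatial acquisition in direction and approximate size, with no important systematic bias. Positive values will mean slower learning, and days two to four will be the most informative. Read it as the effect, in seconds of escape latency, over the two to five days after exposure, and keep the design as it is.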